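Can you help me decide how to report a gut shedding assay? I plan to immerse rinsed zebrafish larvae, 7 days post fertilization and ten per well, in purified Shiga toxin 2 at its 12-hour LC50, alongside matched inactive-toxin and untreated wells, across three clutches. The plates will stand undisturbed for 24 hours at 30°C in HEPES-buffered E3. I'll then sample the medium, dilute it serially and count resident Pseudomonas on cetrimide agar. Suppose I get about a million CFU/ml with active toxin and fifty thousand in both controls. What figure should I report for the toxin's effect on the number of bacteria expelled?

Consider what will be in the wells when you sample them. A concentration that kills half the larvae by 12 hours will have killed at least about five of the ten by 24 hours, and probably more. Because the plates stand undisturbed, those bodies will lie in the medium at 30°C for many hours. Your controls will contain living larvae in nutrient-poor E3. Decomposing larvae release their gut and surface bacteria without expelling anything, and cetrimide agar cannot distinguish those from shed cells.

The comparison also assumes that bacterial growth in the medium is equal across wells and cancels in the ratio. It will not be equal, because carcasses provide abundant food for Pseudomonas mainly in the active-toxin wells. A twentyfold difference needs only about 4.3 extra doublings. At a rough doubling time of one to two hours, that takes four to nine hours, and half the larvae will have been dead for at least twelve. Several carcasses could readily support a million CFU/ml in a small well. Death and regrowth could therefore explain the entire difference with no change in expulsion. The inactive toxin matches the added protein and HEPES steadies the pH, but neither matches the dead tissue.

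You should report no figure for bacteria expelled from this design, whether twentyfold or 950,000 extra CFU/ml. You could report twentyfold more culturable Pseudomonas in the medium at 24 hours, alongside mortality, with growth on dead larvae as the likeliest explanation. Dividing by the number of survivors would not correct it. To measure shedding, use a sublethal exposure, rinse the living larvae and place them individually in fresh medium for roughly 30 to 60 minutes, confirming a heartbeat afterwards. Plate the medium promptly and measure the remaining gut load. Wells containing larvae euthanized without toxin would show how much of the original increase death alone produces.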